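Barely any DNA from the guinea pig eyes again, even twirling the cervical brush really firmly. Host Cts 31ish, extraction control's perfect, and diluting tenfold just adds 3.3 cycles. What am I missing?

My best bet is the brush itself. Stiff bristles help detach cells, but yield also depends on reaching the mucosa, holding the cells and releasing them. A cervical brush is too big and stiff to sit well in a guinea pig's conjunctival sac, and its bristles probably hold little of such a tiny sample. Pressing harder mostly risks bleeding and corneal damage. Your 3.3 cycle shift rules out meaningful inhibition, and the control shows that purification works, but a spiked control can't tell you whether cells were collected or released.

In order of likelihood, I'd address these:

1. Too few cells are being collected. Switch to a mini-tip nylon flocked swab, lightly moistened with sterile saline. Although softer, it can recover several times more DNA from healthy cat conjunctiva, but check that this holds in guinea pigs. Wipe away discharge, evert the lower lid and roll the swab gently along the inner lid and fornix five to ten times, avoiding the cornea. Use topical anaesthetic as your protocol allows.
2. The cells are staying on the device or being diluted. Snap the tip straight into 200 to 400 µL of lysis buffer with proteinase K, vortex for 30 seconds and incubate at 56 °C for 30 to 60 minutes with the tip still in. Squeeze or spin it dry, extract all the liquid and elute in 50 µL. If you need transport medium for culture, take a separate swab.
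3. The host assay is under-reporting. Primers borrowed from another species, or designed across exon junctions, can read late on genomic DNA. Run 1 to 10 ng of guinea pig tissue DNA, which should give Cts in roughly the mid to high twenties for a single-copy target. If that is also late, change the assay.

Run the tissue DNA first, since it needs no animals. Then, once any irritation has settled (inflammatory cells add host DNA), compare a gentle brushing of one eye with a flocked swab of the other, randomising sides and processing both identically. Six to eight animals should reveal a large gain. Judge by the Ct difference within each animal, since yields vary widely between them. A gain of three cycles means about eight times more DNA.

If both stay near 31, pool two swabs per eye or try impression cytology, pressing a small sterile membrane onto the conjunctiva and lysing it directly.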